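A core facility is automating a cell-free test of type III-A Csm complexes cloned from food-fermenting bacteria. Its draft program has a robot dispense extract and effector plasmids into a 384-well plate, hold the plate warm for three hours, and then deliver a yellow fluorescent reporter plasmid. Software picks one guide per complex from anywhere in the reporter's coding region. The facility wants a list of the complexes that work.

**Question 1. Which part of the program most needs changing?**

The warm hold should go, so that the reporter and effector plasmids start together. Allowing time for assembly sounds sensible and does improve repression by type I-E Cascade. With Csm, it can remove the signal altogether, leaving functional complexes off the list. The reason is unknown, and robotic dispensing offers no protection against it.

**Question 2. What should the robot assemble instead?**

Each complex needs several guides complementary to the early part of the reporter RNA, since a working complex may fail at a late site. Reject sites with anti-tags, which are flanks that pair with the crRNA's repeat-derived tag and prevent Cas10 activation. Add a nontargeting guide and a template-strand guide as separate controls.

At time zero, each 12 µL reaction should receive 1 nM plasmid encoding Csm, Cas6 and the array, along with 0.5 nM reporter. Inducible T7 constructs also need 0.2 nM polymerase plasmid and 0.5 mM IPTG. The robot should transfer two 5 µL portions to wells and send the plate straight to the reader for 16 hours at 29°C. Mix alone serves as the blank.

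**Question 3. How should the facility decide what goes on the list?**

It should compute (targeting − blank)/(nontargeting − blank) at the endpoint and apply Welch's t-test across three independent runs. Reproducible repression, with the template-strand value near one, supports RNA-directed activity. It does not separate RNA cleavage from DNA cleavage or prove function in the original bacterium.

Complexes that fail remain unresolved and should get other early guides. The timing advice rests on a few related systems, and the position advice is provisional. Before restoring any hold, the facility should test a working guide on both schedules, each with its own nontargeting control.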